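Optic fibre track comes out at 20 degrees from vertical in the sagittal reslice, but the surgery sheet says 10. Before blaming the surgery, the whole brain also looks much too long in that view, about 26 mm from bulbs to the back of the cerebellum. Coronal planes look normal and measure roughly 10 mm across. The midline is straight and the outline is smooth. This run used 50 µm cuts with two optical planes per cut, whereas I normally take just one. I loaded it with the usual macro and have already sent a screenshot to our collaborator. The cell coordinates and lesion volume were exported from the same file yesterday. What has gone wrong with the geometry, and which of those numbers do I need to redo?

Your z spacing is almost certainly twice what it should be. Two evenly spaced planes per 50 µm cut are 25 µm apart, and the usual macro probably assigned 50 µm to each. Halving the length gives 13 mm, about right for a mouse brain. The track corrects too, since halving tan(20°) gives an angle of 10.3°, matching the surgery sheet.

Check Image > Properties in Fiji. If the voxel depth is 50 µm and there are twice as many slices as cuts, set it to 25 µm on a copy of the original coronal stack and reslice. Confirm the optical offset in the acquisition log, because anything other than 25 µm means alternating gaps. In that case, use the true plane positions or keep one plane per cut at 50 µm.

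The lesion volume is twice the true value, so halve it. For cell coordinates in physical units, halve the anteroposterior distance from the first slice, then reapply any offset to bregma. Mediolateral and dorsoventral values, coronal areas and raw slice indices are fine. Recalculate 3D distances, densities and angles, and rerun any atlas registration, detection or segmentation that used the wrong calibration. Also check that cells visible in both planes were counted only once.

Tell your collaborator now that the screenshot was stretched twofold along the anteroposterior axis and that the fibre is at about 10°, then send a replacement. Have the macro ask for cut thickness and planes per cut so it cannot happen again.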